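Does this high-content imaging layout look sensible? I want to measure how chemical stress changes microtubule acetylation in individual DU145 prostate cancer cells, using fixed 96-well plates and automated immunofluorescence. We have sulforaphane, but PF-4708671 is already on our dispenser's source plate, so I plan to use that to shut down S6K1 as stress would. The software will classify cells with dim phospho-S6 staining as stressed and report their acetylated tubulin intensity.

Gating on low phospho-S6 is the usual way to find cells with inhibited S6K1, but it cannot tell you that they are behaving like stressed cells. Your classifier could give one name to opposite states.

In unstressed PC3 cells, PF-4708671 reduces tubulin acetylation while increasing phosphorylation of S6K1 at Thr389. In mouse embryonic fibroblasts, sulforaphane increases acetylation while reducing Thr389 phosphorylation. Both populations have low phospho-S6 and would land in your gate. Imaging more cells won't fix that. Also, since the drug changes the kinase's phosphorylation along with its activity, don't treat it as a switch that affects catalysis alone.

The drug's acetylation effect is established in PC3 cells, so you need to measure its direction in DU145. I would set up the work like this.

1. Try sulforaphane first, since chemical stress is what you want to understand.
2. Before any substitution, put sulforaphane and PF-4708671 in separate replicate wells of one plate. Give each its own controls, matched for solvent and exposure time.
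3. Use 10 µM inhibitor for 3 hours as your opening condition, and adjust it for your cells.
4. Stain for phospho-S6, acetylated tubulin and total tubulin, keeping acquisition settings constant. Blot parallel cultures for the same three targets.
5. Group cells by the treatment they received. Use phospho-S6 to verify inhibition, and don't reject drug wells for bright phospho-Thr389 if you add that stain.
6. Calculate acetylated over total tubulin per cell, summarise by well, and compare each treatment with its own control.

The last comparison matters most. If phospho-S6 is suppressed under both treatments but acetylation goes different ways, the inhibitor does not mimic sulforaphane in your line. It remains useful for suppressing S6K1 activity, under its own name. Add sulforaphane to the source plate and build the stress assay around those wells.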